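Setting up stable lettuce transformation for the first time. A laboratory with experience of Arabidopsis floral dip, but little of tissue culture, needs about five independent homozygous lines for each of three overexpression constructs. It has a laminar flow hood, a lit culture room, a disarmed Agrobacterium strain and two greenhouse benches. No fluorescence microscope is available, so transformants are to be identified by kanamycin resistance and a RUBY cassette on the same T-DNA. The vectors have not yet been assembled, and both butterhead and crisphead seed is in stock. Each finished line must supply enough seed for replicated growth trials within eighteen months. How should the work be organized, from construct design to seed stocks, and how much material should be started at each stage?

Use butterhead, which generally bolts more readily, and aim for 20 independent rooted plants per construct. Drive your genes with the lettuce ubiquitin promoter and terminator, since 35S often silences in lettuce. Give RUBY a weaker promoter, such as Arabidopsis ubiquitin 10, or a root-specific one. Heavy pigment production can cut selfed seed to a few dozen or none, apparently through male sterility, and may confound growth trials. Include a marker-only control.

Spend months 1 to 3 cloning and piloting regeneration in both cultivars. Try MS with 3% sucrose, 0.1 mg/L NAA and 0.1 to 0.5 mg/L BA, and test kanamycin at 50 to 100 mg/L.

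During months 3 to 6, inoculate three batches of 100 cotyledons per construct from seedlings about five days old. Co-cultivate for two days, then select with kanamycin plus 300 mg/L timentin, transferring fortnightly. Root one shoot per explant without hormones, keeping pale PCR-positive shoots too.

Self these by month 10, bagging the heads and keeping temperatures below about 27°C. If you need a deep red event, also give it wild-type pollen from its first flowers, though this route adds a generation. Score 60 to 100 selfed T1 seedlings per event, counting pink ones as positive, and retain seven or eight expressing events that segregate 3:1.

Grow 12 positive T1 plants per event for seed by month 15, then identify homozygous parents by uniform resistance among 30 T2 seedlings each. Fully fertile plants usually yield hundreds of seeds or more, enough for trials.

Bench space is your bottleneck, since this means nearly 300 T1 plants. Identifying homozygous seedlings by copy-number qPCR lets you keep just three per event.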